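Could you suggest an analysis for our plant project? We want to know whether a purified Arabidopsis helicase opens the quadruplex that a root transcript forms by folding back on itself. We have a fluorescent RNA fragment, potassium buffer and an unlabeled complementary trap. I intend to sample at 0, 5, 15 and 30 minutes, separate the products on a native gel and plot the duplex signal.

Plot the disappearance of the self-folded RNA instead. Quadruplexes assembled from several strands also become duplex. In potassium, hepatitis C NS3 helicase generates substantial duplex from a short-loop model RNA as those assemblies dwindle, with no measurable drop in the self-folded band. Your plant system may or may not do likewise.

Add a parallel series containing trap but no protein. At all four times, divide each band by everything in its lane, including slow material. Then claim only the decline in the self-folded fraction that exceeds its decline without protein.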